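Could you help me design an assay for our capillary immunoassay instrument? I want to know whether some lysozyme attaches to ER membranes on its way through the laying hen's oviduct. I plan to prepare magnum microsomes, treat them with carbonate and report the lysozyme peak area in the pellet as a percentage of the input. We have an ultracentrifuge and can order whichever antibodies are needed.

First establish that your wash empties these microsomes, because leftover contents and bound protein give the same peak. In lactating rat mammary organelles, carbonate leaves a little luminal β-casein, which can accompany membranes even through flotation. Your oviduct vesicles may or may not behave that way, so let a marker run choose the buffer.

1. Run your washed carbonate pellet beside an equivalent portion of unextracted microsomes. Measure calnexin for membranes, protein disulfide isomerase (PDI) for the lumen and ovalbumin for abundant soluble cargo, using antibodies that recognise the chicken proteins. Ovalbumin is essential, as PDI release cannot vouch for the bulk cargo.
2. If calnexin remains and both soluble proteins disappear, keep carbonate.
3. Otherwise, try the buffer that works in rat mammary organelles, although its advantage has not been shown in oviduct. It contains 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% (v/v) Tween 20 and 0.1% (w/v) saponin. Use 250 µl per 100 µg of protein for 30 minutes, at 4°C with protease inhibitors. Extra Tween 20 risks removing protein you want to measure.
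4. Collect the membranes at 110,000 g for 1 hour, set the supernatant aside and rinse with 10 mM HEPES pH 7.4.
5. Load them in 2 ml of 60% sucrose under 2 ml of 40% and 0.5 ml of 10%, buffered with 25 mM HEPES-KOH pH 7.4, 150 mM NaCl and 2 mM EDTA. Centrifuge for 15 hours at 35,000 g.
6. Assay the supernatant, pellet and 1 ml fractions beside an unpermeabilised control. Membranes occupy the top three fractions. Because the third catches some load, require enrichment over those below it.

Order the three marker antibodies now, and count lysozyme as membrane-associated only if it floats with calnexin in a preparation cleared of ovalbumin and PDI.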